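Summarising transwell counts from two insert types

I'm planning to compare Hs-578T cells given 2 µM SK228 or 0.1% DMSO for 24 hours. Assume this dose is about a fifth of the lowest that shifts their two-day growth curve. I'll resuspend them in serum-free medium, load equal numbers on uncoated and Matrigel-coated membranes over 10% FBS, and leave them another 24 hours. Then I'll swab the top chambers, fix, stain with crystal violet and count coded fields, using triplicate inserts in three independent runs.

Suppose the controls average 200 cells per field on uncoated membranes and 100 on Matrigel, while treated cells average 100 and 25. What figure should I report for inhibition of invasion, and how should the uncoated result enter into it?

Fewer treated cells could reflect death or slower growth, but that would have to halve the population to explain even the uncoated result. Your dose is fivefold below the first effect on a growth curve spanning the same 48 hours. Serum withdrawal might sensitise the cells somewhat, but you load equal numbers after treatment, so a loss that large is unlikely.

The other question is whether the motility defect cancels between insert types. Matrigel changes adhesion and delays crossing, so slower cells need not lose the same fraction on both. This could matter if the uncoated controls have plateaued by 24 hours, and it limits how mechanistically you can read the ratio. It does not alter the measured reductions.

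Report that SK228 reduced Matrigel invasion by 75% (100 to 25) and migration by 50% (200 to 100). Then give the invasion index, Matrigel divided by uncoated, which falls from 0.50 to 0.25, as 50% inhibition after normalising for migration. A proportional motility effect alone predicts 50 invading cells, and you see 25. Calculate these within each run, and use the 50% figure for inhibition beyond migration, without taking it as proof of reduced matrix degradation.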